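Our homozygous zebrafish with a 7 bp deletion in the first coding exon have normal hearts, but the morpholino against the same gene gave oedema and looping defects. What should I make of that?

My best bet is that the morpholino phenotype is off-target. Oedema and poor looping are classic signs of morpholino toxicity, so I'd trust the mutant for now, though there are three ways it could be hiding a real requirement.

First, the allele may not be null. An early frameshift can be bypassed by a downstream start codon, an alternative first exon or altered splicing. Second, decay of the mutant transcript can upregulate related genes, which compensate in mutants but not morphants. Third, if your homozygotes came from heterozygous mothers, maternal product could carry them through heart development, whereas a translation-blocking morpholino would silence maternal mRNA too.

The quickest test is to inject the morpholino into a heterozygous incross at the lowest dose that gives the phenotype, score hearts blind at 48 hours, and then genotype. Check first that the deletion leaves the binding site intact, and keep uninjected siblings. If homozygotes are protected while wild types are affected, the morpholino is probably specific and the mutants are compensating. If they're equally affected, it is either off-target or knocking down functional product that the mutants still have.

To separate those, sequence the mutant cDNA, look for an in-frame ATG upstream of the important domains, even one far past the deletion, and blot with a C-terminal antibody if you have one, treating a faint band as possibly real. Run qPCR for the gene and its closest paralogues too, since reduced transcript with raised paralogues suggests compensation, while normal levels leave residual translation plausible. Crossing homozygous females to homozygous males settles the maternal question. Co-injecting a p53 morpholino can expose toxicity, but a persisting phenotype doesn't prove specificity.

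If it's still ambiguous, delete the promoter or whole locus with two guides, which avoids both residual protein and compensation triggered by transcript decay. Confirm the deletion and that the transcript is gone. Normal hearts in maternal-zygotic embryos of that line would be good grounds to drop the morpholino result. In the meantime, I wouldn't report a cardiac role on the morphants alone.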